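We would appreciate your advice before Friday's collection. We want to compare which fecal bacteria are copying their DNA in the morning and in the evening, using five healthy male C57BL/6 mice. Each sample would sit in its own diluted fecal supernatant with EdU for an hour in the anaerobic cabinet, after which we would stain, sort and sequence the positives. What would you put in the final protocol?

Add broth, because supernatant by itself will give you essentially no positives at either time of day. One part supernatant to one part reduced BHI labels nearly as well as broth alone. Use 20 µM EdU at 37°C and extend the incubation to three hours, since shorter ones weaken labeling. Run no-EdU tubes in parallel. Some taxa replicate without labeling, so absence from the sort does not show inactivity. Save an unsorted portion of every incubated sample, and calculate enrichment against that portion before comparing morning with evening.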